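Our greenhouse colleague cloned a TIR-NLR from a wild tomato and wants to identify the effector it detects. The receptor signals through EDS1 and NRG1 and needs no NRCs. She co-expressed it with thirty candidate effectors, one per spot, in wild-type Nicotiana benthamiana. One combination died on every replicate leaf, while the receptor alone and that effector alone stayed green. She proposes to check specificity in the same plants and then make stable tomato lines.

Her plan is sound. The host's helpers deserve attention when an NRC-dependent sensor is moved between species, because it can activate the N. benthamiana NRCs without any effector and make all spots look positive. That situation calls for nrc2/3/4 plants supplied with a donor NRC shown to stay quiet with the sensor.

This receptor, however, works through EDS1 and NRG1. Exchanging NRCs would change nothing in its signaling route, so there is no reason to order knockout seed or clone wild tomato helpers. Her controls also show that death requires both receptor and effector, which is the ordinary evidence for recognition.

She should carry on in wild type. She can repeat the pair on a fresh batch of plants, keep both single-construct controls on each leaf, and confirm that the effector causes no death with an unrelated receptor. If that holds, she should make the stable lines and infect them, since responding to an overexpressed effector does not by itself establish resistance.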